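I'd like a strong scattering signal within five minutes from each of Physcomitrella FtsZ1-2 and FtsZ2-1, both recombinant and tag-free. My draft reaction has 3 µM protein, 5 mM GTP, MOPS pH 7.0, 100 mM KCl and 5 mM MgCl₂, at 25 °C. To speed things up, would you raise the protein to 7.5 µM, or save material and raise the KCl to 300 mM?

Both your starting mixture and the idea of adding salt are drawn from experience with other members of the family. Such rules of thumb assume that the new protein is soluble over the same range. Where it isn't, a change meant to promote ordered assembly produces precipitate, which also scatters light.

Extra KCl could thus give you an impressive trace that you would misread as faster polymerisation. More protein is the better choice, since 3 µM is barely above the assembly threshold of about 2 µM, but at pH 7.0 it too would feed aggregates.

Neutral pH and increased salt each drive these two moss proteins out of solution, by a mechanism that remains unknown. Use 7.5 µM, hold KCl at 100 mM and MgCl₂ at 5 mM, and replace the MOPS with 37.5 mM glycine at pH 10 plus 5% glycerol. Adjust with KOH, as sodium inhibits them, and keep the stocks alkaline from lysis onward. Allow for a lag with either isoform, and trust the rise only if it is absent without GTP.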